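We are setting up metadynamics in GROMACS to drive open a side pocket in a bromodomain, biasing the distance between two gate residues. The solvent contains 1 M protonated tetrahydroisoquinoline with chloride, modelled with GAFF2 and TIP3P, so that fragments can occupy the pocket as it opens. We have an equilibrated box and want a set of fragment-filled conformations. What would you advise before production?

Most people would tune the bias first and assume that charged fragments disperse by themselves. But a bias on the gate does nothing to mix the solvent. At this ionic strength, electrostatic repulsion is screened over about 3 Å, and aromatic cations can pile together. Your gate could open with few free fragments available to enter.

I would start with an unbiased run, calculating cluster sizes and g(r) between ring centres. Look for stacks that persist and a large peak between 3.5 and 6 Å.

If both appear, construct a massless, chargeless virtual site at each aromatic ring's centre. Give its atom type zero Lennard-Jones parameters, then define only its self-interaction under nonbond_params. You want Rmin = 12 Å and ε = 0.0001 kcal/mol, which in GROMACS means σ = 1.069 nm and ε = 0.0004184 kJ/mol.

Those settings rest on isoindoline only, so make sure your peak disappears and g(r) flattens near one. Discard the mixing period before applying the bias. Bear in mind that the repulsion may also stop two fragments from occupying the pocket together.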